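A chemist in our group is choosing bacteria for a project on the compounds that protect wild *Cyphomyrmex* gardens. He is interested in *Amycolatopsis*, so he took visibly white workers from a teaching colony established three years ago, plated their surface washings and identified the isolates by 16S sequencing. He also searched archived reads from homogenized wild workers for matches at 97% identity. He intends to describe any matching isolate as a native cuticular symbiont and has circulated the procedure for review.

The procedure cannot support either "native" or "cuticular" for wild ants. Captive attines can acquire surface Actinobacteria, including *Amycolatopsis* and *Pseudonocardia*, probably because their glands also feed newcomers. The persistence of original strains in *Acromyrmex* offers no assurance for *Cyphomyrmex*. An archive match would not close the gap, because homogenates include internal bacteria. In *Pseudonocardia*, gut and cuticular forms share a 97% cluster, and he cannot assume better separation for his genus.

I recommend the following revision, in which field sampling matters most.

1. Record cuticular *Amycolatopsis*, gut *Amycolatopsis* and cuticular Actinobacteria separately. A white coating does not identify a genus.
2. Visit several wild nests and immediately preserve both newly emerged workers and foragers. Sequence dissected propleural plates and guts apart, adding any other surface with a bloom. Skip culturing here, since it can make a rare strain look important.
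3. Annotate existing records with captivity time, tissue, method and colony replication.
4. Accept natural carriage if wild cuticles are consistently positive. If they are adequately sampled and negative, record absence and treat the isolate as a probable laboratory acquisition. His present evidence warrants only unknown.
5. Weigh low counts against blanks and known field carriers, where available, without demanding dominance. If n independent nests are all negative and detection is reliable, the 95% upper bound on prevalence is 1 − 0.05^(1/n). Five nests still allow about 45%.
6. See whether disagreements vanish under stricter criteria. Repeat with and without rarefaction, and count sporadic carriage each way. Test acquisition by sampling new colonies on collection and after rearing.

Knowledge of acquisition comes from few colonies in one region, so he should not assume a rate or source. Any absence covers only the population and surfaces tested. His isolates remain worth studying chemically, provided they are labeled as coming from captive ants.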